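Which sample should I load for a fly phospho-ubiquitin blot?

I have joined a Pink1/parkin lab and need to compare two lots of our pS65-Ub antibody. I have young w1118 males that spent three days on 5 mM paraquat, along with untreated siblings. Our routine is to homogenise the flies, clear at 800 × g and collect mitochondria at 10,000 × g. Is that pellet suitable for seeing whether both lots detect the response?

The natural first move is to blot the mitochondrial pellet, and for your flies that is a good choice.

The time to distrust that pellet is when measuring basal pS65-Ub in untreated parkin-null animals. Their signal builds up on chronically swollen, disrupted mitochondria, which probably separate from healthy ones during the spins. Enrichment misses much of it, so those mutants need to be lysed whole in detergent.

Your flies have functional parkin, and their signal is induced by paraquat. Ordinary mitochondrial fractions show that response well, so you can follow your routine.

Homogenise on ice with protease and phosphatase inhibitors, clear at 800 × g, and pellet the supernatant at 10,000 × g. Load equal protein from treated and untreated flies on duplicate blots, probe one with each lot, and normalise to a total-protein stain. A working lot should show a clear rise with treatment, while the untreated lane may look empty. Because nonspecific bands occur, confirm that the deubiquitinase USP2 removes the signal you intend to compare.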